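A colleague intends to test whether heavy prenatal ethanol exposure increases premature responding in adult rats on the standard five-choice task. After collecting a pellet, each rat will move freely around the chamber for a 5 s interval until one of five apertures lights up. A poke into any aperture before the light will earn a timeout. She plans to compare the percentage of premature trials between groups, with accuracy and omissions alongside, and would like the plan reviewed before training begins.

She should go ahead with premature pokes as her main measure of early responding.

Counting entries alone falls short when a rat must stay in a center port until the cue and leaving merely pauses the timer. There, rats with heavy prenatal ethanol exposure withdraw and return more often than controls, most clearly during long holds, without a clear rise in premature reward-port entries. Those events need their own main outcome, under the neutral name of hold breaks, because their link to impulsivity remains uncertain. Her rats, however, spend the interval wherever they like. They have no hold to break, and a poke before the light is exactly the behavior she wants to measure.

The analysis can follow the ordinary steps.

1. Set the training criterion and the sessions to be analyzed beforehand, and keep the interval and timeout the same for both groups.
2. Mark a trial as premature when the rat pokes any of the five apertures during the interval before the light.
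3. For each rat, divide premature trials by all started trials, meaning premature, correct, incorrect and omitted trials together, and multiply by 100. State this denominator, since laboratories differ.
4. Calculate accuracy as correct responses divided by correct plus incorrect responses. Report omissions and pellet collection latency as well, to help identify differences in engagement or motivation.
5. Apply a preset outlier rule without knowledge of group.
6. Estimate the exposure effect with sex in the model and litter as a random effect, because littermates share a pregnancy. Give the effect with its confidence interval.

The plan needs no additional withdrawal score. It is approved with percentage of premature trials as the main outcome, and training can start.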